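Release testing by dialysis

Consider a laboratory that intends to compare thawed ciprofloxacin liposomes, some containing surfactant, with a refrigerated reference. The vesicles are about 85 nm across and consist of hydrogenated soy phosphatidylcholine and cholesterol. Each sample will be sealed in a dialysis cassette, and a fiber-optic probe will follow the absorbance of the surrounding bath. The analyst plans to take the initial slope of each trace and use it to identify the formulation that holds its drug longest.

A dialysis trace arises from two successive movements: drug leaves the vesicle, and then it crosses the cassette membrane. Drug that is already free needs only the second step. Because that crossing takes time, an initial pool of free drug appears as a steep slope and is easily read as rapid release.

This matters for thawed samples. One freeze-thaw in sucrose roughly halves the early release of encapsulated ciprofloxacin, whereas polysorbate 20 or Brij 30 added before freezing chiefly creates a burst. The steepest trace can therefore belong to slowly releasing vesicles.

To prepare material with a burst and a slow tail, bring the suspension to 12.5 mg/mL drug and 90 mg/mL sucrose at pH 6.0, or about 4:1 sucrose to lipid by weight. Add 0.05% polysorbate 20 to free roughly a tenth of the drug, or 0.1% for roughly a fifth. The identity of the surfactant matters. In practical experience, polysorbate 80, sorbitan monolaurate, sorbitan monooleate, and poloxamers L44 and L62 all leave agglomerated lipid in spite of the sugar. Mix, allow thirty minutes for equilibration, and freeze 1 mL aliquots in liquid nitrogen. Retain an unfrozen control and a frozen control lacking surfactant.

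Thaw at room temperature and vortex. Test promptly, as drug crystals can form outside the vesicles within a day. Most of the burst appears only on freezing and thawing, so free drug must be measured at this stage.

The bath cannot supply a true starting value, since it reads zero however much drug is free inside the cassette. Instead, dilute a parallel aliquot into 50% serum at 37°C, rapidly separate free drug from vesicles at zero and thirty minutes, and express each result as a percentage of total drug. The first value, R0, is the burst. With the second, R30, the rate is 100 × (R30 − R0)/(100 − R0). Choose the most retentive formulation on this quantity, and treat the dialysis trace as a record of burst and release combined.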